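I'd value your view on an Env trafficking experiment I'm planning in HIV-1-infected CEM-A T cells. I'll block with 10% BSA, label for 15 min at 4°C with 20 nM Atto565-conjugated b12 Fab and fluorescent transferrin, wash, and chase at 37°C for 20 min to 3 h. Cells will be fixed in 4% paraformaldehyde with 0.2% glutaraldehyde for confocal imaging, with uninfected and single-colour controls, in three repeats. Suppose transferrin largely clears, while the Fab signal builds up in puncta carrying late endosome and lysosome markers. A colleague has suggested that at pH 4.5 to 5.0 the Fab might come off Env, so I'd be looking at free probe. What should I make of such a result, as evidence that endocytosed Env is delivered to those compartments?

The colleague's concern turns on where the Fab would come off. Acid can weaken antibody binding, but a pH of 4.5 to 5.0 is reached only in late endosomes and lysosomes. A Fab released there has already been carried there by Env. Release, or proteolysis that leaves the dye behind, would therefore affect what the fluorescence is attached to without undermining the evidence of delivery.

To mislead, dissociation would have to occur earlier, in sorting endosomes at roughly pH 6 to 6.5, so that free Fab travelled onward with the fluid while Env recycled. Most of the Fab would need to detach during a residence of several minutes. That is unlikely for a high-affinity Fab at such mild acidity, given that efficient antibody elution usually needs a pH near 3. Some loss is possible, but it should not account for the dominant pattern.

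Uptake of Fab independently of Env is another possibility. However, labelling at only 20 nM in the cold, followed by washing, leaves very little free probe for pinocytosis, and the uninfected cells measure nonspecific uptake directly. The Fab also lacks an Fc region and cannot cross-link Env, which removes two common ways for an antibody to redirect its target. Clearance of transferrin shows that recycling still works and that the cells are not sending all surface label to lysosomes.

With uninfected cells essentially blank, the result would be good evidence that endocytosed Env is delivered to late endosomes and lysosomes, and the experiment can proceed as planned. It would not show that Env remains intact or Fab-bound at 3 h, nor exclude recycling of some Env, because retained dye records cumulative arrival. If reassurance is wanted, labelled, lightly fixed cells can be held at pH 6.0 and 7.4 for 15 minutes to compare Fab retention.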